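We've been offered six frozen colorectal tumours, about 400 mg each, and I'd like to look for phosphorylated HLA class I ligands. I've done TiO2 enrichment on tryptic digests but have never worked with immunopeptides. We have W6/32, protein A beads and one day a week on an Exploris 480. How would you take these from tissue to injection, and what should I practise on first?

I'd immunoprecipitate, desalt and enrich on Fe-NTA, which generally suits these tiny inputs better than TiO2. Practise first on 100 to 500 million cells from a line such as JY, aiming for thousands of mostly 8 to 11mers before enrichment. Then rehearse on 400 mg of spare tissue, spiking in about 100 fmol of synthetic phosphopeptides before cleanup to measure recovery.

- Cryopulverise each tumour and lyse cold in 4 mL of EDTA-free buffered saline with 1% CHAPS and protease and phosphatase inhibitors. Include 100 U/mL Benzonase and 2 mM MgCl2, since DNA can co-purify and foul IMAC. Clear at 20,000 g for 45 minutes.
- Preclear, then capture overnight with about 2 mg W6/32 crosslinked to 200 µL protein A beads.
- Wash without detergent in 150 mM NaCl, 400 mM NaCl, then Tris alone.
- Elute with 1% TFA, bind to C18 and recover peptides in 28% acetonitrile, leaving most protein behind. C18 can lose hydrophilic peptides and carry over signal-suppressing detergents and polymers, so compare a hydrophilic interaction (HILIC) tip on split practice material. Load dried, redissolved peptides in 90% acetonitrile/20 mM ammonium formate, pH 3, and elute in 50% acetonitrile/0.2% acetic acid. Clean samples may gain little.
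- Keep 5% for ordinary immunopeptidomics. Enrich the rest in 80% acetonitrile with 0.1% TFA, elute with 1% ammonia, acidify immediately and dry.
- Inject over a 90 minute gradient, with HCD around 28%, 30,000 to 60,000 MS2 resolution, 120 to 250 ms fills and charges 1 to 4.

Search without enzyme specificity, and expect perhaps tens of phosphopeptides per tumour. Get HLA types to check assignments, and keep the IMAC flow-through. If practice recovery is poor, try methyl esterification to reduce competition from acidic peptides. Treat dried peptides twice with anhydrous 3 M methanolic HCl in a fume hood, for only 15 minutes each to limit side products, and search with +14.0157 Da on Asp, Glu and C-termini.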